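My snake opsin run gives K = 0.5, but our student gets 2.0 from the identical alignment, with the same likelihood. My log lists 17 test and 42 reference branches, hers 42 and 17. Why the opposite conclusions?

Your test and reference sets are almost certainly swapped. RELAX raises the reference omega values to the power K to get the test values, so exchanging the sets turns K into 1/K with the same likelihood. That matches your 0.5 and 2.0, and the reversed counts. Both runs estimate that selection is weaker on the 17 branches than on the 42.

Open the labelled trees and check which set holds the snakes your hypothesis concerns. If it's the 17, report your K = 0.5, as relaxation if the test is significant. If it's the 42, hers is the right way round. Correct the labels or the --test and --reference arguments in the reversed run, and share one tree file and command from then on. The p-value should stay essentially unchanged.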